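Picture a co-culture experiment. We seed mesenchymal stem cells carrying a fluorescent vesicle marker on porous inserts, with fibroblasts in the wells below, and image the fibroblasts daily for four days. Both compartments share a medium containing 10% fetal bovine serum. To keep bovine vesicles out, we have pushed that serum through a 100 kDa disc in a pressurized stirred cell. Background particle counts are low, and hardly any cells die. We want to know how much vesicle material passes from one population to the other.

Now ask yourselves what else stayed on top of that disc. Most of the serum protein did, and with it a good deal of the growth factor activity. Using gas pressure in place of a centrifuge does not change what the membrane excludes. Stem cells living on what came through can slow down, even at ten percent, without dying. So a faint signal in your fibroblasts might only mean that you have too few, poorly fed donor cells.

I would have you precipitate the bovine particles with polyethylene glycol, or PEG. You get roughly the same cleanup with about fourfold more protein left over.

Make up sterile PEG 6000 at 50% weight per volume. You want 10% in the serum. The volume to add is your serum volume times the target percentage, divided by fifty minus that target, so 20 mL of serum takes 5 mL. Mix it and leave it at four degrees Celsius overnight. In the morning, spin at 1,500 × g for half an hour. You want the supernatant. Sterile-filter that and put it into your medium at five percent, the only level for which there is support. You now have four percent original serum and up to half a percent PEG.

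For every lot, allow for that dilution and divide percent particles removed by percent protein lost. About two is reasonable. If the background is still high, explore 10 to 16% PEG, stopping as soon as it is acceptable, because protein comes down too.

Then count your cells! The evidence here is slim, so follow both populations for the full four days beside matched untreated serum. Carry medium without cells through the same handling. Conditioned counts minus that blank give you yield, and divided by it they indicate purity. Finally, give some fibroblasts the blank and others PEG alone, remembering that we don't know whether residual PEG alters vesicle release or uptake.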